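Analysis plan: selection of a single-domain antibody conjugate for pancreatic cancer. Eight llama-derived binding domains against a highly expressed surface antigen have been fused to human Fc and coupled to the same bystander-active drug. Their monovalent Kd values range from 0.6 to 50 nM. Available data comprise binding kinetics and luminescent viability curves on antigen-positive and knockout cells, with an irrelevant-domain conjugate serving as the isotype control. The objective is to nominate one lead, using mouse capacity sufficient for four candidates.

Eligibility. A candidate will qualify if it internalizes, retains specific cell binding after conjugation, and has acceptable aggregation, loading and free drug content. Binding will be titrated to well above Kd. If more than four qualify, we will preserve a spread of affinities and epitopes, including a moderate, fast-dissociating binder.

Role of viability data. No selectivity threshold will be applied to moderate binders, however lenient. Pinocytosis and free drug can kill cultures at concentrations too low for these binders to engage, so the best candidate in animals may be indistinguishable from the control in a plate. We will report occupancy as C/(C + Kd), taking the control IC50 as C. A Kd twenty times C gives about 5%, and negative results at such occupancy will be recorded as uninformative. This estimate ignores avidity. The curves will serve to describe payload sensitivity and background killing.

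Efficacy. Candidates and the control conjugate will be given to xenografted mice at equimolar doses and matched loading. The control will establish target dependence. Because high doses can make all candidates look equally effective, doses will fall in roughly threefold steps until they separate. Tumors will be followed for six to seven weeks.

Mechanism. Satellite tumors will be stained for human IgG Fc at 24 to 72 hours to assess whether tight binders remain near vessels. Circulating antibody will be measured for at least three weeks, since faster target-mediated clearance may be invisible in the first.

Decision. The lead will be the candidate with the most durable low-dose control and acceptable tolerability. Unacceptable toxicity will prompt reconsideration of the payload.

Limits. Support for a moderate-affinity advantage is thin and identifies no optimal Kd. The dose series will test whether it holds in this format. If candidates do not bind mouse antigen, the model will miss target-mediated uptake in normal tissue.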